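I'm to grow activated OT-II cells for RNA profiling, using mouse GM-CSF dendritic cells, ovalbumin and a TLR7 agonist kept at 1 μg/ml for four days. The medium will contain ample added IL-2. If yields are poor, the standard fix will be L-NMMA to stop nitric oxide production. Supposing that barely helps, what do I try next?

IL-2 starvation is the obvious thought, but I'll be supplying plenty. More telling is that I'd be removing one obstacle and counting only final cells, so a second obstacle could make a working treatment seem worthless. Malaria parasites similarly blunt a drug against their lipid synthesis by scavenging a substitute from plasma.

Here it is suppression that has a backup, because the agonist also induces prostaglandin E2. I could end up abandoning an inhibitor that I need.

So I'll keep L-NMMA at 40 μM and cross it with 10 μM indomethacin, blocking cyclooxygenase from setup, with solvent and single-drug controls. On day four I'll check live counts, nitrite and prostaglandin. A good rescued yield won't show that this agonist expands cells well in mice, since the little evidence available favours low suppression and mediator levels without drugs. I'll label the RNA as doubly inhibited and record the solvent results alongside it.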